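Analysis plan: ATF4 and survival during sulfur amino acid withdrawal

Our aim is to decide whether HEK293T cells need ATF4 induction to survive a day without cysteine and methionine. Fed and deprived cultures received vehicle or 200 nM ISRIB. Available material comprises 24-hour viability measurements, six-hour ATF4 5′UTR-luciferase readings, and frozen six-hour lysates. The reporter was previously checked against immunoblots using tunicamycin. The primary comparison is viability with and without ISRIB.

The reporter was validated under ER stress, but survival is being tested under starvation. There it responds weakly, and ISRIB can flatten it while endogenous ATF4 falls only partway.

We will therefore immunoblot the lysates before interpreting viability. For each readout, inhibition will be (S − I)/(S − U), using deprived (S), deprived-plus-ISRIB (I) and fed (U) signals, provided S − U clearly exceeds noise. The blot will define ATF4 suppression. If suppression is partial, unchanged survival will not be taken to show that ATF4 is dispensable, because the remainder may suffice.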